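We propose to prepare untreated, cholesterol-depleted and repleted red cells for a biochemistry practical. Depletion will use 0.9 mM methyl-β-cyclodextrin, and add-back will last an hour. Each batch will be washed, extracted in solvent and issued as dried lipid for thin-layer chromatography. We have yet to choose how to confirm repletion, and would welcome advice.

On seeing an add-back, I asked whether presence would be standing in for function, as when malaria cysts in a mosquito's gut are counted as infectiousness although, in hot conditions, many infections never reach its salivary glands. That error requires a later step that can fail. Intact red cells have one, since their cholesterol can return without their rim domains or filterability.

Your students, though, receive extracted lipid. Solvent erases membrane organization in all three batches, and the cholesterol spot depends on the amount loaded.

An ordinary total cholesterol assay is therefore sufficient. Run it on extracts from equal numbers of cells, and confirm that the depleted batch is low and the repleted batch matches the untreated one without overshooting.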